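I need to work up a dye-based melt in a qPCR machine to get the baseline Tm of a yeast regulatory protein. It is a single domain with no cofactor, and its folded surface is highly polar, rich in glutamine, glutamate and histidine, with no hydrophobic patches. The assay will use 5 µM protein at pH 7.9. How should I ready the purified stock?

Most people would worry about dye sticking to the folded protein, but this polar surface offers it little to stick to.

A surface can collect other things, however, and I am about to attribute the whole of a measurement to the one component I know is there. A hidden binder that prefers the intact fold adds stability, and with dilute protein very little is needed.

Here histidine and glutamate could hold zinc from buffers or tubing, and a few micromolar would approach one ion per molecule. I would record too high a baseline. That is conjecture for this protein, so I need a direct test.

To learn whether stray metal is raising the Tm of this non-metalloprotein, I'll reserve half the stock and strip the other half with Chelex. About 50 mg of washed, equilibrated resin per mL for an hour is my starting point, with buffer and any later ligand treated separately. I'll remove the beads, confirm pH and concentration, and run both halves in triplicate with equal dye. A drop well beyond the scatter would point to metal, and I'll report the treated Tm with its preparation.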